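A flat current trace invites the verdict that a rhodopsin cannot pump ions. In frog egg cells, however, even a small tag attached directly to the C-terminus can silence a good pump, possibly by hindering its action or its transport to the membrane.

The ring-forming enzyme ProcM can be misjudged too. It may leave a peptide uncyclised when that peptide bears a FLAG tag, possibly because of the dense charge, yet accept an HA-tagged version. In both cases an accessory decides a result that gets attributed to the protein.

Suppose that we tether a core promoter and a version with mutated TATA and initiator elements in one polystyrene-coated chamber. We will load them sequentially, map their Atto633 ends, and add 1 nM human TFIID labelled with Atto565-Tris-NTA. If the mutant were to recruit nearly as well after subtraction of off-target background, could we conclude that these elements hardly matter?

The templates share an appendage as well as flanking sequence, and its chemistry contributes to whatever the protein encounters. Atto633 is to this DNA what the tags are to the pump and peptide, except that it can create signal. Limited evidence indicates that it attracts Atto565-Tris-NTA. This would raise both counts at the DNA positions themselves, survive subtraction, and make important elements look unimportant.

Withhold the conclusion until the dye is physically gone, because bleached dye may still stick. No replacement tag is needed, as saved coordinates suffice.

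1. Place a unique NdeI site about six bases from the labelled primer's 5′ end.
2. Map templates and fiducial beads with minimal bleaching.
3. Digest with lasers off, aiming for about 95% spot loss.
4. Wash, correct drift, and exclude remaining spots.
5. Add TFIID and compare the templates at their saved positions.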